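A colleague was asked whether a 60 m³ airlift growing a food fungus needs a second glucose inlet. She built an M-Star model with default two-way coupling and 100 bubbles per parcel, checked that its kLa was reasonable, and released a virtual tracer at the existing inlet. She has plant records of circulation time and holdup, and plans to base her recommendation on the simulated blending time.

Tracer curves in such a model come from liquid set moving by the parcels, each exerting N^n times a single bubble's force. With the third-law coupling exponent n at M-Star's customary 0.5, her 100 bubbles push like ten. Circulation could be half that of individual tracking or less, making an extra inlet seem necessary. Her kLa check would miss this, because weak circulation holds gas longer and preserves interfacial area.

She should confirm the setting and rerun with n = 1, checking velocity, holdup and kLa against N = 1 in a scaled-down vessel. At full size, an unstable surface or gas fractions above one may force her to try 0.9, which transmits only about 60% of the force. She should then run several parcel sizes and fit mean velocity to U = U₁N^β, treating U₁ as a rough individual-bubble estimate.

A reduced exponent may mimic real swarm effects in large vessels, but the evidence is thin. She should validate N and n together against the plant records, and only then repeat the tracer release.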